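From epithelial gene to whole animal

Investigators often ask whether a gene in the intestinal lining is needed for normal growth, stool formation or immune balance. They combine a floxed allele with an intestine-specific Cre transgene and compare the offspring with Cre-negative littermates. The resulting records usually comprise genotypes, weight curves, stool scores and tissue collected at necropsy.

The most consequential decision is the choice of driver. Unrecombined crypts continually renew normal tissue, which probably compensates for mutant neighbors, so using the nearest available line invites a false negative. With Lsd1, expect constitutive Tg(Vil1-cre)20Syr to leave some 10-40% of the epithelium protein-positive in a healthy-looking mouse. Expect Villin-Cre 1000 (JAX 021504) to delete throughout, with lagging weight and diarrhea.

Select the driver by stock number and validate it before cohort breeding. Because PCR cannot establish completeness, stain the target protein in Swiss rolls of duodenum, jejunum, ileum and colon from several knockouts, with stroma confirming that the stain worked. For each mouse and segment, calculate:

Escape = protein-positive crypts / crypts scored.

Values near zero permit expansion, while recurring patches call for another driver. Begin weighing by two weeks of age and repeat the count at necropsy.

Mosaic lines still suit cell-autonomous questions. The evidence for masking rests on one gene, strain differences may contribute, and laboratories' results disagree, so verify each driver and allele pairing locally.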